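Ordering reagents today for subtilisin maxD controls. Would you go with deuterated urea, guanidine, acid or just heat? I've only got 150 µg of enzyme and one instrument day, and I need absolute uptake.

I'd use deuterated guanidine with acid, because subtilisin digests itself when unfolded near neutral pH, and guanidine alone may not stop it. Order guanidine-d6 chloride, D2O, DCl and PMSF.

Inhibit 30 µg with 1 mM fresh PMSF, acidify to pH 2.5 and dry it. Redissolve in 6 M deuterated guanidine at about pD 2.5. Prepare 15 µg in parallel without PMSF, whose adduct can hide the catalytic serine peptide, and take that value from this tube if the peptide survives. Exchange is slow in acid, so take aliquots after 24 and 48 hours at room temperature: matching uptake suggests it's complete. Flash-freeze them, then run triplicates of about 1 µg alongside your time course, matching final D2O and quench composition.

As insurance, digest another 15 µg of inhibited enzyme with immobilized pepsin, remove the beads, dry, and label overnight in acidic D2O, accepting that some peptides may differ. Skip urea or heat alone, since both invite autolysis.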